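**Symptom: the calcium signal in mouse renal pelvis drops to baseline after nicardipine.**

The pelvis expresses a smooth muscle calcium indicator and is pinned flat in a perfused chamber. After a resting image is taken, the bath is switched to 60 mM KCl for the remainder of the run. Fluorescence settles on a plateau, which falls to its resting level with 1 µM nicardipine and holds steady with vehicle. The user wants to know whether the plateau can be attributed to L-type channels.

**Diagnosis:** Nothing has gone wrong. The plateau depends on L-type calcium entry.

A single dihydropyridine becomes unreliable when the readout is spontaneous waves in this tissue. Those can survive nicardipine yet vanish in isradipine, possibly because Cav1.3 is relatively hard to block and isradipine also inhibits T-type channels. That question calls for several dihydropyridines across concentrations, with a selective T-type blocker beside them.

This preparation, however, sits in 60 mM KCl. Sustained depolarisation largely inactivates T-type channels and strengthens dihydropyridine block. T-type inhibition is therefore an implausible reason for the fall, and there is no surviving signal to explain.

**Action:** Carry on with the ordinary analysis.

1. Subtract resting fluorescence from the plateau before and after treatment.
2. Calculate percentage inhibition as 100 × (1 − treated plateau / initial plateau).
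3. Compare per-mouse values with vehicle over the same interval, which accounts for bleaching and rundown.

Report that the KCl-evoked plateau requires L-type channels. No further blockers are needed for that claim, which does not extend to a channel subtype or to spontaneous activity.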